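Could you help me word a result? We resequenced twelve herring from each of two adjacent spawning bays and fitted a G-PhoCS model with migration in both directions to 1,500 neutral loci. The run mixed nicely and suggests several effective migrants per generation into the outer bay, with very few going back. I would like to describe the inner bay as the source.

Hold off on naming a source. Once Nm exceeds roughly 1 either way, another run may change both rates and reverse the asymmetry, probably because the fish are almost one interbreeding population. Good mixing offers no protection.

Compare at least three differently seeded chains, keeping their estimates separate. Then simulate one-way and symmetric migration matching your populations and sampling, and see whether repeated analyses recover the truth. Unless both checks support a direction, write: "Gene flow between bays was high (Nm > 1), but its exact rate and direction remain unresolved."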